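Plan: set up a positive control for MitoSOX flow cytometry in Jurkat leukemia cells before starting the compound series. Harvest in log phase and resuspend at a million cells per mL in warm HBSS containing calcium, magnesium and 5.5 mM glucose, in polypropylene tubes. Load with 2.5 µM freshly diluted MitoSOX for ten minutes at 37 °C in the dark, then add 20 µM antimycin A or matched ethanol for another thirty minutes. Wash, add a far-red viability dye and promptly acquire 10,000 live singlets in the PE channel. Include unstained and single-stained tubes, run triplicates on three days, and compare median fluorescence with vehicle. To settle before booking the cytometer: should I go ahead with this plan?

We want antimycin to raise the signal by making superoxide at complex III, so let's see whether anything else in the tube could hide or imitate that. Antimycin also lowers the mitochondrial membrane potential, which MitoSOX needs for accumulation. That would be troubling if we treated first, but we load for ten minutes while the mitochondria are polarized, and the oxidized probe tends to stay in the cell by binding nucleic acids. Glucose also lets these strongly glycolytic cells maintain ATP during the block.

MitoSOX is itself a lipophilic cation that can disturb respiration and stain nuclei when overloaded. At 2.5 µM for forty minutes in total, some disturbance is possible, but both arms share it, and it is unlikely to erase a strong antimycin response. Antimycin is fluorescent too, although it absorbs ultraviolet and emits blue, well away from our PE measurement. Some may stick to polypropylene, but 20 µM is far above what complex III inhibition requires. Ethanol's own effects are covered by the matched vehicle.

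Could the handling distort things? Calcium and magnesium can encourage clumping, but the incubation is short and we gate on singlets. Dying cells can become very bright as oxidized probe binds their DNA, and the viability gate removes those with leaky membranes. MitoSOX's broad emission may reach the far-red detector, which our single stains let us correct. Prompt acquisition limits drift after washing.

Finally, the PE channel collects both the superoxide-specific product and nonspecifically formed ethidium. That limits chemical interpretation, but here we only need to show that the assay responds to a known mitochondrial oxidant stimulus.

I would go ahead as planned and book the cytometer. I am fairly confident that the risk of a hidden or spurious response is low and that antimycin will give a clear shift above vehicle.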